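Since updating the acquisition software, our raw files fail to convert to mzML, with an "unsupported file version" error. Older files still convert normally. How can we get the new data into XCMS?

Most likely your converter's vendor library predates the new file format. Install the latest 64-bit ProteoWizard with vendor readers included, then convert again with MSConvert. XCMS itself should need no changes.

Try one file first:

`msconvert sample.raw --mzML --zlib --filter "peakPicking vendor msLevel=1-"`

Substitute your own file or folder name. Keep peak picking as the first filter so that vendor centroiding is used, since centWave expects centroided data.

If the error remains, work through these:

- Check that the old converter isn't still being called. Scripts, the system PATH and cached Docker images can all point to it, so run the new executable by its full path.
- Open the file in the vendor's software. If that fails too, copy it again from the instrument after acquisition has finished, including the whole folder or any companion files, such as .wiff.scan.
- If it opens there but the latest MSConvert rejects it, ProteoWizard probably doesn't support that version yet. Report it to the developers with the software version and a small blank file, and use another route meanwhile.

That route depends on the instrument. For Thermo, try the latest ThermoRawFileParser. For SCIEX, Bruker, Waters or Agilent, use the vendor's current converter or export function. XCMS also reads mzXML and netCDF, although netCDF is generally suitable only for MS1. If nothing exports, ask the vendor whether the software can save in the previous format. Rolling back would only help future acquisitions.

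Before converting the whole batch, load one result with `readMsExperiment()` from MsExperiment, or `readMSData(..., mode = "onDisk")` in older workflows. Confirm that it is centroided and that an internal standard's mass, retention time and peak shape match the vendor display.

If old and new files belong to one study, reconvert them all with the same version and settings, and compare pooled QCs across the update in case acquisition defaults changed too.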